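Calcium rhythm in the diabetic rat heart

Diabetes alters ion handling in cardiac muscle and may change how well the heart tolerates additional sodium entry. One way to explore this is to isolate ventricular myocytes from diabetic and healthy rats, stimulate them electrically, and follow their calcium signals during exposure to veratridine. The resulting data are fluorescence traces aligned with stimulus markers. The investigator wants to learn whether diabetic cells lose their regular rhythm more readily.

The customary choice is a micromolar challenge taken from electrophysiology, but this can drive both groups into irreversible hypercontracture and conceal any difference. Such doses describe how much drug modifies a large share of channels. A freely beating cell appears to need very few, since each cycle adds sodium and makes calcium harder to extrude. The two concentrations can lie a hundredfold or more apart.

The challenge should therefore be calibrated on the rhythm itself. Select cells with steady transients and no spontaneous activity, pace at 1 Hz, and acquire unbroken recordings at 20 Hz or faster. Apply about 20 nmol/L for longer than two minutes, then count off-stimulus peaks over the last 50 seconds. Decrease the concentration when cells drift toward contracture, and increase it modestly when they remain regular. Compare the groups at a shared dose that yields sustained events and that both survive.

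The suggested starting level comes from slender evidence in healthy male mouse cells. Pilot each rat group separately, at the temperature and bath calcium intended for the experiment, and confirm that 5 µmol/L tetrodotoxin reduces the events.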